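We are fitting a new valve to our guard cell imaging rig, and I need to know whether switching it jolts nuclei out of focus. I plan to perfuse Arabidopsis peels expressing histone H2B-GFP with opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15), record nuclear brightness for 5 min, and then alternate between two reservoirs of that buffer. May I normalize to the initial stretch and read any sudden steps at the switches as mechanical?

Yes. That buffer causes trouble when you image nuclear Ca²⁺ in perfused Arabidopsis peels, because guard cell nuclei show fluctuations before treatment that depend on its 20 µM CaCl₂. Your marker is H2B-GFP, which does not report Ca²⁺, so those fluctuations will not register in your traces.

Fill both reservoirs with the complete buffer. Take each nucleus's mean brightness over the initial 5 min as F₀, plot (F − F₀)/F₀, and mark the switching times. Read abrupt steps at those marks as movement caused by the switch.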